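A volunteer keeps pressing the left button after the reward has moved to the right. In learning experiments, choosing the lower-valued option is scored as exploration, so the stronger the volunteer's habit, the more curious they appear.

A slowly growing yeast mutant adds little volume before committing to divide. A screen based on volume gain marks it as hasty, although it waits as long as normal cells born at its size. Both scores mistake a side trait for their target.

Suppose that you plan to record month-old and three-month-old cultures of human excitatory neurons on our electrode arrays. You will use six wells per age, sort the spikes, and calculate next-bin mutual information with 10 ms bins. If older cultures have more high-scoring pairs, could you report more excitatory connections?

Your equivalent of habit or slow growth is a tendency to fire at different times, since a spike that predicts silence also carries information. In model networks, such pairs can be plentiful among the top scores, and usually lack a synapse. We can only suspect this in cultures, but more alternation with age could resemble more wiring.

We ask users to plot scores against lagged correlation and report the negative fraction of each age's tail. Repeat the comparison with positive pairs only, where a real increase should persist. If timing is precise and delays vary, protect true synapses by first scanning lags at about 1 ms and signing at each cross-correlation peak. Try this unvalidated combination on simulations resembling your recordings, and report the surviving pairs as candidate connections.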